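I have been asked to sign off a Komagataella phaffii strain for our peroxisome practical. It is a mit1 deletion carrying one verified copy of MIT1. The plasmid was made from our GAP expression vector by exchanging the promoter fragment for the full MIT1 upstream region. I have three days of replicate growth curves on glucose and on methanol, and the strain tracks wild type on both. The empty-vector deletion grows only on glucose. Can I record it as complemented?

My first question is what drives the activator. A lone GAP-driven MIT1 copy would worry me, because native expression climbs sharply on methanol while GAP-driven supply can fall, leaving target genes underexpressed and growth slow. Here, though, GAP left the vector during cloning. MIT1 has its own promoter, so that mismatch does not arise and I have no reason to build a copy-number series. The ordinary comparison answers the question: the deletion fails on methanol, and returning the gene restores wild-type growth. I will record the growth defect as complemented and release the strain.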